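Dear colleague,

Living systems go on changing while we wait to measure them, and an early effect may be gone when we arrive. Consider Anaplasma, whose infectious bacteria are counted by the compartments they occupy in cultured cells. Those compartments start discharging before a next-day count, so infections go unrecorded unless a drug halts the release in time.

Or consider yeast mutants that pair their chromosomes poorly because they make few DNA breaks. Keep them arrested in meiosis and some largely recover, probably by gathering more breaks, while others hardly improve. Even though every strain waits equally long, the ranking is distorted.

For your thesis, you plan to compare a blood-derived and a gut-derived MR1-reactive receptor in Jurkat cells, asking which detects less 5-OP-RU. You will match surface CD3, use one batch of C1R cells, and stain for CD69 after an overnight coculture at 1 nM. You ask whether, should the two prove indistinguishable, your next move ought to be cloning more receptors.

Before cloning anything, notice that you would have seen only the end of the response. Treating two samples alike doesn't make a long wait fair, because the one behind has more room to improve. Your weaker receptor could behave like the rescued yeast, gaining CD69 after the stronger has nearly stopped. You would lose the evidence as surely as the person counting emptied compartments, and might abandon an interesting pair. Your remedy is simpler than theirs, though, as you need only harvest sooner.

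Repeat with the same lines and stop at about 4 hours. A dose that gives identical CD69 overnight can then separate receptors differing about tenfold in sensitivity. Cover 0.0001–1 nM in triplicate, and time the anti-CD3 controls identically. Four hours is a starting point with modest evidence behind it, so include 2- and 6-hour plates, and compare the lines while the stronger is above background and still gaining.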